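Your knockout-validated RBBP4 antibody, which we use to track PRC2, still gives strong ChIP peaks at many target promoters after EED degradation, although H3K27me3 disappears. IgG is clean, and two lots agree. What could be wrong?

Probably nothing is wrong with the antibody. RBBP4 also belongs to NuRD, SIN3 and other chromatin complexes that don't need EED, so it can stay at promoters after PRC2 leaves. Knockout validation shows that the antibody recognizes RBBP4, but cannot tell you which complex it is in.

The quickest test is ChIP-qPCR for SUZ12 at a few of those promoters, before and after degradation. If SUZ12 goes, the remaining signal is very likely from other complexes, and CHD4 or MTA2 (NuRD) and SIN3A ChIPs should show which.

If SUZ12 stays, you may have a residual SUZ12-RBBP4 module, which can bind chromatin without EED but cannot methylate it. Check EZH2 occupancy and confirm EED loss in the chromatin fraction.

For tracking PRC2, switch to SUZ12 plus EZH2, ideally with spike-in normalization.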